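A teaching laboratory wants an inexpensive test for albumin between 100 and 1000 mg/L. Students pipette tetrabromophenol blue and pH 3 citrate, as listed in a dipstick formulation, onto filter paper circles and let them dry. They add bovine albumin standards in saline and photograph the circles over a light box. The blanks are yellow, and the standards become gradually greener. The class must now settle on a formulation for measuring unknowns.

Dipstick acidity keeps the blank yellow, but on filter paper it can cost half to two-thirds of the calibration slope. Start instead at pH 4, drying 5–10 mM dye and 100–250 mM citrate separately. Run triplicate calibrations at pH 3, 4 and 5 in one session, reading the red channel after 15 minutes. Choose by slope, linear range and detection limit, even if the best blank looks greenish. Then vary citrate strength, since excess can flatten the response. The evidence is limited and the cause unsettled, so let your own calibrations decide.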